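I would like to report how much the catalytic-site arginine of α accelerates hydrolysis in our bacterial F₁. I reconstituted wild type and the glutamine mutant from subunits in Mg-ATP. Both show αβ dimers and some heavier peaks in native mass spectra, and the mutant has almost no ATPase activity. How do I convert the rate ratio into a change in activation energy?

The only assemblies you have identified are dimers, whereas your calculation assumes complete rings in both samples. This substitution can allow pairing yet leave nothing larger than α₂β₂γε. AMP-PNP can do the same to wild type even when ADP and ATPγS work, which suggests that adding the third pair is especially sensitive to changes at the nucleotide site. Your ratio may therefore partly reflect assembly.

Assign the heavier peaks using M(n) = M(γε) + n[M(α) + M(β)], including tags and forms lacking ε. Measure both proteins gently and identically, with 2 mM ATP and 2 mM MgCl₂ in the ammonium acetate. Wild type must show n = 3 before its absence in the mutant means anything. Laboratories do not all see the same behaviour, so verify yours by size-exclusion chromatography and by adding δ, which seems to require a finished ring.

If the mutant stops at n = 2, do not convert the ratio. Apply ΔΔG‡ = RT ln(k_wild type/k_mutant) only to turnover numbers for verified rings, preferably cell-assembled ones, because reconstitution alone can lower activity a hundredfold or more.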